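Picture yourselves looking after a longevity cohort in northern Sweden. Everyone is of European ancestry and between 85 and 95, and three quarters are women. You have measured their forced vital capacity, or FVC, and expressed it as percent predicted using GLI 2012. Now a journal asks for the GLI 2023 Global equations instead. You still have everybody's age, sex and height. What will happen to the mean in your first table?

Many of you will say it rises, because Europeans have the biggest predictions and pooling must bring those down. At forty, you would be right. Here, it will probably fall.

Why? Each ancestry group received one weight per sex, regardless of age, and Europeans still dominate the oldest data. As you move into old age, the mix shifts toward bigger lungs, and the curve apparently reads that as gentler aging. Since this is a new fit, nothing keeps it between the old curves. For a woman of 163 cm, it climbs above the European FVC at about 78. For a man of 177 cm, that happens at about 91. Taller people get there sooner.

So plot both predictions over your ages and heights, one panel per sex, and find the crossings. Multiply each person's score by the old prediction over the new, and only then take your mean. Do it again with GLI 2012 Other, which retains the original age curve, and show both if the story changes.

Remember that the weighting explanation is unconfirmed, and neither reference has much data on people this old.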